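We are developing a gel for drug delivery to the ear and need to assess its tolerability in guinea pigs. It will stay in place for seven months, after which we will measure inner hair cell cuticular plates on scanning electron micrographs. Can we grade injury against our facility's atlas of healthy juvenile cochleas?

Use sham-operated animals of the same final age, matching colony, preparation, cochlear location and viewing angle. In one colony of FVB/NJ mice, wild-type plates become knobbed and large enough by four months to pass for mutant swelling when judged by area. That is not established for guinea pigs, but a juvenile standard could wrongly implicate your gel.

Check by grading shams and identically prepared juveniles blind, with separate scores for plates and bundles. Should many sham plates look injured, require more than enlargement, such as additional missing cells, before rejecting the formulation.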